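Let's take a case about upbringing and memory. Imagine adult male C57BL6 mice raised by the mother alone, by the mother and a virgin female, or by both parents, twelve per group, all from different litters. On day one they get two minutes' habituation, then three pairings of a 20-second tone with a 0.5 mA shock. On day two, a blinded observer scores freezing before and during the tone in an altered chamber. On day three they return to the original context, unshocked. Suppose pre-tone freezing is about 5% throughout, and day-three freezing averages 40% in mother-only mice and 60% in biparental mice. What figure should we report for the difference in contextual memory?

The raw difference is 60% minus 40%, so I need to decide whether anything should be taken off it. Biparental mice might simply freeze more anywhere, or generalise their fear more widely. To account for the gap, that tendency would have to be worth something like 20 points, yet both groups freeze about 5% in the altered chamber before the tone. Subtracting that baseline gives 55 and 35, leaving the same difference. Neither day-three mean is near the floor or ceiling, either.

I also wonder about the order of testing. Hearing the tone without shock on day two could cause some extinction, but that would mainly concern the tone and the altered chamber. The original context hasn't been revisited, the low pre-tone freezing suggests that the mice distinguish the two places, and every group follows the same sequence. I see little reason for this to create a gap of that size.

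Finally, greater freezing could reflect stronger initial learning or shock responsiveness as well as better retention. That bears on why the groups differ, without altering the measured difference. The day-two tone scores will help here, since similar tone freezing would point to a context-specific effect, whereas a parallel increase would suggest stronger fear conditioning generally.

I would report that biparental males showed 20 percentage points more contextual freezing than mother-only males, 60% against 40%, with twelve independent litters per group and pre-tone freezing of about 5% in both. The confidence interval should come from the individual scores. As a rough guide, a standard deviation of 15 points would give a 95% interval of about 7 to 33 points. I would avoid calling it 50% better memory, because freezing isn't a proportional scale of memory strength.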